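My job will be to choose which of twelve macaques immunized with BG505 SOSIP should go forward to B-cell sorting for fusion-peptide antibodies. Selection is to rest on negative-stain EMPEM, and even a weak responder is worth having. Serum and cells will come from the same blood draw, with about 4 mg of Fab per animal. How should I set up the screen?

I needn't worry about the response shifting between screening and cell collection, since both samples share a draw. However, I'll be rejecting candidates because a minor component fails to show in a mixture. Whether it shows can depend on what is used to capture it, probably because abundant components overshadow it on some surfaces more than on others.

My reflex would be to capture with BG505. That admits all the strain-specific antibodies too, so a modest fusion-peptide response might go unseen, and I'd discard a useful donor.

In rabbits, a related heterologous trimer can reveal gp41 antibodies that the matched one misses. The evidence is slim, but it justifies checking in these macaques. I'll use BG505 plus a native-like relative of roughly 85% similarity, with the same fusion peptide and good serum binding in ELISA. Every animal gets two separate overnight complexes, each with 15 µg trimer and 1 mg Fab, followed by size exclusion and comparable imaging. Fusion-peptide density on either probe will qualify a donor. Before dropping an animal that is negative on both, I'll run an epitope-mutant binding assay.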